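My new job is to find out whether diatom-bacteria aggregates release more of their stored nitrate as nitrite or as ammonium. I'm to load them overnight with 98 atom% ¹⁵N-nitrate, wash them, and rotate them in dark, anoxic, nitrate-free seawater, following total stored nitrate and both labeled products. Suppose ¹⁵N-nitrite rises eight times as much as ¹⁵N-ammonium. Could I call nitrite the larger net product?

I'll be putting tracer into a pool that nobody has emptied. Earlier contents thin out the label, so every labeled product understates the real amount. These stores could easily be less than half ¹⁵N, and a budget against total nitrate loss would show a spurious hole.

But that error needs a comparison between a labeled quantity and a total, and mine is between two labeled quantities. Both products come from the same store in the same bottles. Correcting them would mean dividing each by the same labeled fraction, and eight to one stays eight to one whether that fraction is 0.3 or 0.9.

So yes, the conclusion would hold, and I don't need the store's enrichment to reach it. I'll run the incubation as planned and report the ratio of the two gains in excess ¹⁵N, with its spread across replicate bottles.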